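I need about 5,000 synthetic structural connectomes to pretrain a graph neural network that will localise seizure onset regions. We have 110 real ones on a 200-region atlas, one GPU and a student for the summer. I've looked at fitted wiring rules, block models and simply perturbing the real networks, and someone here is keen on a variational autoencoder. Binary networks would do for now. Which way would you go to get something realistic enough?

I'd perturb the real networks, with a block model as the one challenger. Localisation depends on regions keeping their anatomical identity, which perturbation preserves, and your student could have it running in a week. Any of these methods will mostly recycle the information in your 110 people, so judge realism by whether pretraining helps.

1. Split by person first, using five folds. Build generators, edge frequencies and synthetic networks from the training people only, or test anatomy will leak into pretraining.

2. Make about 57 variants from each of the 88 training networks. Start by rewiring 5 to 10% of edges with degree-preserving swaps, roughly matching length and hemisphere and favouring edges seen in other subjects. Keep changes below typical between-person differences, ideally near scan-rescan variation.

3. Check regional degree, clustering, edge lengths and long-range connections against real networks. Matching overall distributions alone can hide misplaced hubs. The usual distribution score, max(KS), reacts most to short edges through clustering, so a lightly perturbed copy may score no better than a generated network with most of its long edges wrong. When comparing generators, measure the fraction of real long edges (over roughly 90 mm) recovered separately.

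4. Pretrain by predicting masked edges or node features, since synthetic networks have no onset labels of their own. Alternatively, simulate spread from known onset regions and train the network to recover them, provided you will have comparable patient recordings as inputs.

5. Fine-tune and test on real patients, comparing against no pretraining, pretraining on the unaltered networks, and simply guessing the commonest onset regions. That last baseline can be hard to beat in a mostly temporal lobe cohort. Run this comparison in the first month, with 500 synthetic networks, before scaling up.

A degree-corrected block model, ideally with a distance term, is the better choice if the perturbed copies prove too similar, although it smooths away individual abnormalities. Wiring rules suit questions about how networks form, but often misplace the hubs and long connections you need. I'd leave the autoencoder until you can add several hundred public connectomes, such as Human Connectome Project scans processed your way, because with 110 it risks memorising them or producing near-averages. Those extra real networks may well help more than any generator.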